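In casein-filled organelles from lactating rat mammary gland, carbonate at pH 11.2 releases most luminal β-casein but leaves a little behind, even with saponin, DTT and 1 M KCl. This residue can sediment or float with membranes. In rough ER microsomes, a little of the luminal marker protein disulfide isomerase (PDI) stays too. The pH 7.4 saponin buffer below leaves little or no detectable β-casein, while some αs1-casein still floats and is likely membrane-bound. Resistance to carbonate is usually read as membrane association, but here that reading can misclassify a luminal protein, even after flotation.

One possibility is that the pH 7.4 buffer does better by dissociating casein micelles. This is unproven, and its Tween 20 could instead open vesicles more fully or strip weakly bound protein. Either way, use the complete recipe by default for these organelles, working at 4°C with protease inhibitors.

1. Extract 100 µg of organelle protein for 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Avoid raising Tween 20, since re-extraction with 1% (w/v) releases some retained αs1-casein.
2. Centrifuge at 110,000 g for 1 hour, save the supernatant and wash the membranes in 10 mM HEPES pH 7.4.
3. Float the membranes. One workable recipe uses sucrose in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Bring the membranes to 60% sucrose in 2 ml, overlay with 2 ml of 40% and 0.5 ml of 10% sucrose, and centrifuge at 35,000 g for 15 hours. The top three 1 ml fractions hold the floating membranes. The third includes some loading layer, so require enrichment over the fractions below.
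4. Blot the supernatant, fractions and pellet beside an unpermeabilised control. Confirm that calnexin floats and that both β-casein and PDI are released. PDI release alone does not prove that casein is cleared.

The buffer works in both rough ER microsomes and mixed post-nuclear organelles from rat mammary gland. Retention of αs1-casein is reportedly lower in goat. For other species, tissues or cargo, the buffer's advantage is unproven, so blot your washed carbonate pellet beside unextracted organelles for calnexin, PDI and an abundant soluble luminal cargo. If both soluble markers disappear and calnexin stays, keep carbonate. Otherwise, try the pH 7.4 buffer first, and require that same pattern, plus flotation, before calling your protein membrane-associated.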